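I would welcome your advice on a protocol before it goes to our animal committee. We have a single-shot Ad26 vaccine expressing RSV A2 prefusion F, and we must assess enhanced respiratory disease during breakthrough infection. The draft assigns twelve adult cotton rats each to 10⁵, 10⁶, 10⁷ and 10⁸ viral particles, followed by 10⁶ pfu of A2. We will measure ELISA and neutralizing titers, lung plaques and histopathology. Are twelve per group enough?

Your challenge strain is the one your antigen came from, and that matters more than group size. With this kind of vaccine, almost any animal that seroconverts keeps A2 out of its lungs. Expect only around one in a hundred to have both antibodies and lung virus, so your whole experiment might contain none. The high inoculum will not rescue it and tends to inflame control lungs as well.

First, replace the challenge with RSV B Wash 18537 at 10⁵ pfu. Give it seven weeks after vaccination, with necropsy five days on.

Second, move most vaccinees to between 2×10⁵ and 6×10⁵ particles, a range your tenfold series skips. Favor the lower end, where up to about half may be informative. Both changes are essential, since doses of 10⁶ and above protect against the B strain too. Leave a smaller group at a protective dose, as enhanced pathology does not always come with recoverable virus.

Third, check your own lot, because this range has been established for only one vaccine and strain. Run a pilot with two- to threefold spacing and choose the dose where about 75% seroconvert. Divide the number of infected responders you need by their pilot frequency. For example, eighteen at 40% requires 45 animals before allowing for losses.

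Fourth, include prior-infection, mock-vaccine and formalin-inactivated vaccine arms. The experiment is interpretable only if the inactivated vaccine gives significantly worse alveolitis than the other two.

Fifth, treat a positive prechallenge result in either antibody assay as seroconversion. Test infected seronegative, infected seropositive and protected seropositive animals separately against each control. A small excess in infected responders can vanish in a pooled average.

If you must retain A2, add RT-qPCR for lung NS1, normalized to beta-actin. Score it positive above the mock-challenged geometric mean plus ten standard deviations, verify agreement with nasal titers, and present it separately as RNA detection only. Finally, tell the committee that favorable rat data cannot establish safety in infants.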